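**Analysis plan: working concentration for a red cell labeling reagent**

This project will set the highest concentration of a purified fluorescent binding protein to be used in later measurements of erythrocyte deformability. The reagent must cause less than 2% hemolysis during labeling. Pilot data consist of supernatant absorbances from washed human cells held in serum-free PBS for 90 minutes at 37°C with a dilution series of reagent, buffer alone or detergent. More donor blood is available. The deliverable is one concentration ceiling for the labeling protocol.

**Rationale.** Red cells washed free of plasma can release hemoglobin in PBS alone, and added protein can lessen that release. Buffer wells may consequently overstate the background in reagent wells, which would set the ceiling too high. Zero lysis will therefore be defined by matched bovine serum albumin (BSA). The pilot lacks this control and will serve only to select the dose range.

**Measurements.** Each reagent dilution will be paired with equimolar BSA in the same buffer. A mass-matched series will be added if the molecular weights are far apart. Reagent, BSA, buffer-only and full-lysis wells will run together for each donor. Supernatant hemoglobin will be read at 0 and 90 minutes.

**Primary outcome.** At each concentration, absorbances will be converted as follows:

Percent hemolysis = 100 × (A_reagent − A_BSA) / (A_full − A_BSA).

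No concentration will pass merely because it reads the same as buffer.

**Baseline checks.** Buffer-only values will be tabulated separately, together with their distance from BSA as a fraction of full lysis. Buffer readings above BSA will indicate that buffer is an unsuitable zero, and reagent readings below buffer will suggest protection. A marked rise in BSA wells from time zero will trigger a repeat with fresher cells or titrated BSA. If carrier albumin is introduced throughout, the reagent will also be tested without it, because albumin can inhibit some lytic agents.

**Confirmation.** A slight excess over BSA could reflect weaker protection. It will be attributed to lytic activity only if it grows with dose and persists against a second inert protein or a nonbinding mutant.

**Decision rule.** The ceiling will be the highest tested concentration that, along with all lower ones, remains under 2% against matched BSA for every donor.

**Uncertainty.** Support for this baseline is observational, with no established optimal BSA concentration or typical error. The report will therefore state whether the choice of baseline changed the ceiling with these cells and plates.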